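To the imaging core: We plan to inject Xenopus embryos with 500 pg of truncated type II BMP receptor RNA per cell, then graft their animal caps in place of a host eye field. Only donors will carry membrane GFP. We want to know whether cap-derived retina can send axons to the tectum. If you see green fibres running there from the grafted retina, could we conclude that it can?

Host axons won't confuse matters, since they carry no GFP.

A single high dose of blocker does invite questions, because a second pathway's effects can be credited to the first. In sea urchins, excess Smad6 blocks Nodal as well as BMP, probably through related machinery, exaggerating BMP's apparent role. Your receptor can likewise suppress Activin/Nodal–Smad2 while only partly blocking BMP, which favours retina. Reports conflict, so a claim about BMP would require checking both phospho-Smads for a dose that spares Smad2, and there may be none. Exporting the recipe would also need testing, as dual blockade can repress eye-field genes in adherent human embryonic stem cells.

But you are using frog caps simply to obtain retina, and your question credits no pathway. Keep 500 pg and send the specimens. Those fibres would show that cap-derived retina can reach the tectum.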